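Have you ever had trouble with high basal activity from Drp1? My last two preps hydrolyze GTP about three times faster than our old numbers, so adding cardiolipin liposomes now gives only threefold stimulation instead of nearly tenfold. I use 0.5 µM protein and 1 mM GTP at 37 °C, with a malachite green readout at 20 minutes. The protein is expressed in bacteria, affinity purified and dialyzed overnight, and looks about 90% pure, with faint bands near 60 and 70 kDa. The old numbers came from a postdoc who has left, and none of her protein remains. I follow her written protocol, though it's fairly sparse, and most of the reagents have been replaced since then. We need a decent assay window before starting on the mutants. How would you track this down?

My best bet is a contaminating nucleotidase. Threefold stimulation of a tripled basal rate means your stimulated rate has barely changed, which fits an added background. The 60 and 70 kDa bands could be GroEL and DnaK. Both prefer ATP, so they may simply signal washing that also leaves a more active enzyme behind.

Next most likely is Drp1 assembling without added lipid, which low salt, a retained tag or aggregation during dialysis can influence. Co-purified E. coli lipid might also promote this, since it includes cardiolipin and can survive salt washes and dialysis without showing on a gel. The third candidate is free phosphate from the replacement GTP or other reagents, which a single endpoint can't distinguish from activity.

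One plate should narrow these down. Take 0, 5, 10 and 20 minute points, with GTP-only and protein-only blanks. A high intercept with a normal slope means phosphate, so replace the offending reagent. Include wells with 1 mM ATP instead of GTP, since substantial ATP hydrolysis indicates a contaminant. Also compare 50, 150 and 300 mM KCl, and protein before and after 20 minutes at 100,000 × g. Recovering the old basal rate with salt or spinning favors assembly. Dilute the cardiolipin samples into the standard curve's linear range, because saturation also shrinks your window.

For contamination, wash the loaded resin with 20 column volumes of buffer containing 500 mM KCl, 5 mM ATP and 10 mM MgCl2, then wash out the ATP thoroughly. Follow with gel filtration in 25 mM HEPES pH 7.5, 300 mM KCl and 1 mM DTT, discarding the void. Add ion exchange if the background persists. For assembly, store in that same buffer, spin before use and assay at 150 mM final salt, counting what the protein stock contributes.

I'd make K38A your first mutant and purify it alongside wild type on separate resin. It should be nearly inactive, so appreciable hydrolysis confirms contamination. If it's inactive and wild type stays high, check a chloroform/methanol extract of wild type for lipid by thin-layer chromatography. If positive, add an on-resin CHAPS wash, remove the detergent and see whether the basal rate falls. It's also worth emailing the postdoc about tag cleavage, detergent or other extra washes and final spins, which sparse protocols often omit.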